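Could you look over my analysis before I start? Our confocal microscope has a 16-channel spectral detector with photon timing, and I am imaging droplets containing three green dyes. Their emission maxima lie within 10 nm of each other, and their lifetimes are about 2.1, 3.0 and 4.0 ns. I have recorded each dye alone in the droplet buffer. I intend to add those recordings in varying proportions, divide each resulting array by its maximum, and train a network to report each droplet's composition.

Change the scaling. One divisor per array preserves tiny spectral differences that the network can learn but real droplets may not reproduce, causing large biases despite excellent synthetic scores.

Sum your references first, per unit concentration at matched exposure. Discard dim detector channels using one fixed mask, since rescaling would magnify their noise. Then divide each remaining channel's decay by its own peak, so the network must read decay shape. Process the droplets identically.

Evidence for this default is limited, so compare both scalings on droplets of known composition, watching for dyes that disappear.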